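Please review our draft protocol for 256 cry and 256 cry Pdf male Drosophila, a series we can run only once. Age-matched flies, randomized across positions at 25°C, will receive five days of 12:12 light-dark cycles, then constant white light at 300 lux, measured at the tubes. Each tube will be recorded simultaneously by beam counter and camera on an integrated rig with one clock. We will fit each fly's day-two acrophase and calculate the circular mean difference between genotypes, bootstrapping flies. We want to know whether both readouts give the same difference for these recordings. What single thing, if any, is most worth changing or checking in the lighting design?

Your comparison is between two measurements of the same flies at the same moments, so a lighting problem matters chiefly if it shifts the apparent phase in one readout and does so differently between genotypes. I take day two to mean the second day of constant light.

Constant light ordinarily makes flies arrhythmic, but that effect depends largely on cryptochrome, which both your genotypes lack. Light still acts through the eyes and can alter period or drive activity directly, while loss of PDF can advance and weaken the rhythm. Those effects bear on the biological meaning of the difference, but both instruments observe the resulting behaviour. Fitting as early as day two also limits the time available for rhythms to damp.

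The lamps and any infrared camera illuminator can warm the tubes, and brightness may vary across the rig. However, you measure light at the tubes and randomize positions, and each fly's local conditions are identical for its two records. The same reasoning covers the fact that lux poorly describes what a fly sees.

Light could also act on the detectors. Switching can upset camera exposure, but there are no transitions in your analysis window. Lamp flicker or steady stray light would add noise with no daily phase, giving little reason for a genotype-specific shift. Camera illumination could swamp the beam sensors in an improvised combination, but simultaneous operation is what an integrated rig is built for, and nothing you describe suggests a fault.

Finally, light may influence where flies sit, so that the camera detects movement near the food that never crosses the beam. Any resulting disagreement would be a real difference between the readouts, which is what you want to find out.

I see no lighting risk that warrants altering even this unrepeatable series. Go ahead as planned, keeping each fly's two readouts together when you bootstrap.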